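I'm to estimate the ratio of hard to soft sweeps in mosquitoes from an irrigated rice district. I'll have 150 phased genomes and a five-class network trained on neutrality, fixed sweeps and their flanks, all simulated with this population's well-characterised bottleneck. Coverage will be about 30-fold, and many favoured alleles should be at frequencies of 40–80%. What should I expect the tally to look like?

The standard worry is a bottleneck imitating selection, but this one is already in the training simulations. What bothers me more is counting a mixed population of things with a tool that has met only one variety. Anything lacking the learned signature can drop out of the count.

Blots of the enzyme PTEN have this trouble. An antibody can barely see one oxidised form, probably because its binding site is masked, so that form leaves both the top and the bottom of the ratio.

My poorly seen form would be the unfixed sweep. I'd have guessed that its leftover diversity would inflate the soft count, but mosquito simulations point elsewhere. Partial hard sweeps mostly get called linked, and seldom soft, even when dead centre, probably because they look like a completed sweep's flanks. Partial soft ones often pass as neutral. Both counts could therefore run low, and my ratio would mainly describe finished adaptation.

Other groups get mixed results, so I'll check by feeding the network simulated partial sweeps. I'll also train a nine-class version, adding partial hard, partial soft and a linked class for each, with about 2,000 simulations per class and final frequencies from 0.20 to 0.99. Before quoting any ratio, I'll compare held-out confusion matrices. Partial soft sweeps may stay difficult, but most partial hard ones should come back, with the original classes about as accurate as before.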